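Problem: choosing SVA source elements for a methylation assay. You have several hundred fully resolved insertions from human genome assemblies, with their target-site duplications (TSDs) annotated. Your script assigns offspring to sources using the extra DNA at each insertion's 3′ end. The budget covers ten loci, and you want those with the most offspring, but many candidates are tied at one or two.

Scripts usually demand 30 bp and a unique match, which can demote productive sources. Transductions can be just 9 bp, and siblings in the reference create multiple hits.

Recount before ranking. Keep every non-SVA, non-poly(A) segment before the downstream TSD. Assign short ones when they match the flank immediately after a candidate parent's tail, beginning with that parent's TSD. Check unrelated flanks for chance matches. For longer segments, exclude hits followed by poly(A) or sharing a TSD pair with an SVA, since these are probably copies. Seek the source upstream of the remaining origin.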